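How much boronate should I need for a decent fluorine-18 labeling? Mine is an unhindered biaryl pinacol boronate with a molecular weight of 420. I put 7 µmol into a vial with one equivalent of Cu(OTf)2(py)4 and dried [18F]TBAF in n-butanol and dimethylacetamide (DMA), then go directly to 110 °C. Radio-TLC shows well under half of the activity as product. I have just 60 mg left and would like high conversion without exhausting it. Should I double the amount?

**Best answer:** Change the sequence before spending more material. Give the fluoride five minutes of stirring with the copper complex at room temperature, and add your boronate last. At a loading like yours, this can bring something like a twofold improvement. More precursor may help too, but you could end up paying for it in every run unnecessarily.

For your compound, 7 × 420 / 1000 gives 2.94 mg. Dissolve that in 300 µL DMA. Put about 4.9 mg of the copper complex in its own vial with 100 µL DMA. A shared stock would defeat the purpose, as would adding copper last.

Use little base when drying the fluoride; 0.75 µmol tetrabutylammonium bicarbonate is suitable. Dissolve the residue in 200 µL n-butanol, add the copper, and do the five-minute stir. Now add the boronate and stir for 10–15 minutes at 110 °C. Let it cool before quenching with 1 mL water.

Those volumes give one part butanol to two parts DMA. Stay near that, as neat DMA performs far worse. I wouldn't increase the copper either, since the gain is small and cleanup gets harder.

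Be aware that the support for pre-stirring is narrow, and five minutes may not be the best duration. Run your old and new sequences in replicate to see what it does for you. Don't count on it to rescue an ortho-hindered analogue, and test afresh if you change fluoride source or precursor class.

Once the pre-stir is part of your routine, cut boronate and copper in parallel for as long as conversion meets your goal. Judge heating times by conversion × 2^(−t/109.7), where t is in minutes, and take the highest value.

Finally, co-inject your fluorine-19 reference on HPLC. Inject authentic protodeboronated biaryl as well, because it can hide beside your product and bind the same protein.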